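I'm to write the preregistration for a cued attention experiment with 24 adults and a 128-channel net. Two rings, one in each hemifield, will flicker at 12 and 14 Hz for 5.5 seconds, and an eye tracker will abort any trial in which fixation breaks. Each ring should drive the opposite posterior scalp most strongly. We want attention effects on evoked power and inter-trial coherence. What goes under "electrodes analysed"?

Reviewers will ask about people looking at the cued ring, but the tracker takes care of that.

My own difficulty is that I must commit to a place for a contrast, knowing only the place of the thing being contrasted. One predicts the other provided that everything grows in proportion. Once a treatment redistributes activity, the best spot for detecting the activity can be a poor spot for detecting the treatment.

Can I count on attention being proportional? No. It does sometimes boost the contralateral maximum, but both of my measures can show their attention effect ipsilateral to the ring. A broader response might account for that, though the idea hasn't been tested. If I register the strongest electrodes, I could be binding us to an underestimate or a false null, and I don't know how much sensitivity we'd lose. Ranking them on both conditions together only cures circularity.

So the entry will read "all electrodes, by cluster-based permutation test". I'll make attended-minus-unattended maps for each person, ring and measure, and confirm that the neighbour list, roughly seven per electrode, joins the hemispheres. Clusters will be adjacent paired t-values of one sign passing p < .05, scored by their sum. The null distribution will be the largest absolute score from each of 5,000 random sign flips of people's complete maps. Two rings and two measures make four tests, so a cluster must reach p < .0125, whichever side it falls on.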